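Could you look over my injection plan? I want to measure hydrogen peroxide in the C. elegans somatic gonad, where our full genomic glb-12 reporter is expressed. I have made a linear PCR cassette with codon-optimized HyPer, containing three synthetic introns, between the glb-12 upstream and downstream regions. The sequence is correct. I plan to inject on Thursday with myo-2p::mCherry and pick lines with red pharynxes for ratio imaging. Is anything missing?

Those lines could give you gonad ratios that are mostly autofluorescence. The glb-12 flanks need the gene's native introns to drive somatic gonad expression, and your synthetic ones cannot replace them.

Keep the cassette. Amplify and purify three short genomic products covering intron 1, introns 2 and 3 together, and intron 4. Inject each at 2–6 ng/µL with the sensor at 50 ng/µL and the marker at 2.5 ng/µL. The benefit has not been quantified, so compare with lines lacking the fragments, and take ratios only from animals with clear somatic gonad fluorescence.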